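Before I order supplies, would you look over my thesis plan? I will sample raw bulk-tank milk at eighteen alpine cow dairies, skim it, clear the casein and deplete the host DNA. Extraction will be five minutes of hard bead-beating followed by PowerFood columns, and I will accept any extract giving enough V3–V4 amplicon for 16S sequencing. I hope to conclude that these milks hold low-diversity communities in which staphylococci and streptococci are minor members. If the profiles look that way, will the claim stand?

Not on this plan, because your extraction pushes the profiles towards the very answer you hope for. In milk prepared this way, hard beating alone yields lower Shannon diversity and smaller proportions of both genera than enzymes, heating and shorter beating used together. Your acceptance test would miss this, as the two give comparable amounts of amplicon with PowerFood.

The effect is not consistent across laboratories, so run this pilot before the survey.

1. Divide a few tank samples into replicate portions. Also portion out a defined mock community of intact cells, including Staphylococcus, Streptococcus, Corynebacterium and Gram-negatives.
2. Carry the milk through depletion and DNase inactivation, leaving about 100 µL per tube. Use the same volume of mock.
3. To each tube add Solution MBL (450 µL), mutanolysin (100 U) and lysozyme (1 µL). Note whether you take the lysozyme's ambiguous 25 µg/mL as the stock or the final concentration.
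4. Leave for 30 minutes in a 37 °C mixer at 350 rpm.
5. Add proteinase K (10 µL, 12.5 mg/mL) and mix for 30 minutes more at 55 °C and 350 rpm.
6. Heat to 70 °C for 10 minutes, beat in four 30-second bursts at 6.5 m/s, and run the columns.
7. Prepare three such extracts per material and three without enzymes, matching every other step through PCR.
8. Include digested mock beaten for only 10 seconds at 4 m/s, since the harsher setting is not automatically the truer one. Watch for a shortfall of Corynebacterium here.
9. Sequence everything. Shifts in shares or diversity beyond the spread of replicates mean that the enzymes matter, while closeness to the mock's defined composition tells you which version is accurate.

Survey the dairies with the best-matching beating setting, dropping the enzymes only if they contribute little or reduce accuracy. If diversity and both genera are still low, make your claim.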